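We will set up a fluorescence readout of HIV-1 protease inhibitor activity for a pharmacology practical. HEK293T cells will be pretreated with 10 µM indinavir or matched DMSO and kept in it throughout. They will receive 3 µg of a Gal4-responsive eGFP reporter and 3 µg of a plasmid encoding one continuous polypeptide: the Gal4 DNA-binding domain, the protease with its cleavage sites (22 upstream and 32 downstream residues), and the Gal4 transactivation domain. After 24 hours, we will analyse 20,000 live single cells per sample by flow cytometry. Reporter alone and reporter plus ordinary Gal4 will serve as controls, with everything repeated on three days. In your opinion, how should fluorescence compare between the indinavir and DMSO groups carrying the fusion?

The design links protease activity to the loss of a transcription factor. Active protease cuts itself out of the fusion, separating the DNA-binding domain from the activation domain, and neither fragment can drive the reporter alone. Indinavir at 10 µM is well above the submicromolar concentrations that inhibit the protease in cells, and pretreatment protects the fusion from the moment it is made.

Could a whole protein between the domains leave even the uncleaved fusion inactive? It would have to block folding, nuclear entry or DNA binding almost completely. Gal4 is highly modular, however. Its domains are naturally separated by hundreds of residues, and they work even when bridged by unrelated proteins, as in two-hybrid assays. This insert of about 150 residues is modest, and the protease's dimerisation is compatible with Gal4 binding DNA as a dimer. The fusion may be weaker than ordinary Gal4, but that would not erase the contrast.

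Indinavir should therefore give clearly more eGFP-positive cells and higher mean fluorescence, with the DMSO group near the reporter-only background.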